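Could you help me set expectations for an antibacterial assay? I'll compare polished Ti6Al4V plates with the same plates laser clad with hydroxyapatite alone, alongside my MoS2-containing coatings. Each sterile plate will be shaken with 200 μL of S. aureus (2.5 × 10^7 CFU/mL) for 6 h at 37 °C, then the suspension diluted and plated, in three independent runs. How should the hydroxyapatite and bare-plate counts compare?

The clad plates will be rougher than the polished ones, so could texture alone lower your counts? Laser cladding mainly produces ridges and pores from micrometres upwards, whereas surfaces that rupture bacteria need dense, sharp nanoscale features. Extra attachment may hold back some cells, but you are adding 5 × 10^6 per plate and shaking throughout, so I would expect only a modest loss, comparable to ordinary plating scatter. Hydroxyapatite itself has little antibacterial activity.

Expect similarly high counts from the hydroxyapatite and bare plates, probably within roughly twofold of each other across your three runs. An effective MoS2 coating should fall clearly below both.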